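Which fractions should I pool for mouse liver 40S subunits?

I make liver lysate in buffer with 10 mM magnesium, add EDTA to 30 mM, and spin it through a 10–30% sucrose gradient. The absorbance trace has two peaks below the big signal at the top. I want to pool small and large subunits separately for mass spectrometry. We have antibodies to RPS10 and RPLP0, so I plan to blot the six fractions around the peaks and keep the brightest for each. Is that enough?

Best answer: Choose your pools by 18S and 28S rRNA. Removing magnesium loosens rRNA folding and lets some ribosomal proteins fall off. In human lysate, 30 mM EDTA appears to strip essentially all RPS10 from the small subunit, leaving it at the top of the gradient. Your six lanes could be blank for RPS10 despite containing plenty of subunits. RPLP0 also partly leaves the large subunit, and RPL5 is a poor replacement because it can detach with the 5S RNP.

The RPS10 evidence is qualitative and limited to one human cell line and dose, so check your liver preparation this way.

1. Split a lysate and run untreated and EDTA-treated halves together. Save every fraction, including the layer where you loaded the sample.
2. Extract RNA and protein from each fraction. Assign the peaks in each gradient from absorbance plus 18S and 28S rRNA. Don't copy fraction numbers between gradients, because EDTA-treated subunits are less compact and sediment more slowly.
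3. Blot from top to bottom, with input alongside. Accept another small-subunit marker only if it tracks 18S in your EDTA buffer.
4. Divide each band's signal by the proportion of that fraction you loaded. To estimate release, add the corrected signals in light fractions lacking the relevant rRNA and divide by the corrected total.
5. Confirm that polysomes and 80S ribosomes have collapsed and that the rRNA is intact. Full-length protein at the top then points to release rather than breakdown.

Pool the 18S-rich and 28S-rich fractions separately, and expect that the mass spectrometry may miss some normal components. A protein absent from these pools could still have been bound to the subunit before you added EDTA.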